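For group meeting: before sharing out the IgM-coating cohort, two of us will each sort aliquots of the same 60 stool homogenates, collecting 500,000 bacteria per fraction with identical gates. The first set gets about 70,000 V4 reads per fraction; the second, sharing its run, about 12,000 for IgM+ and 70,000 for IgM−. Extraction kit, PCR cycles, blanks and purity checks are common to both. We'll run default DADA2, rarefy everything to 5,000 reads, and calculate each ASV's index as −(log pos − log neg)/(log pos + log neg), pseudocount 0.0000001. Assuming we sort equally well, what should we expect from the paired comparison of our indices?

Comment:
With the same homogenates, gates and chemistry, we might expect our indices to scatter evenly around the identity line. Sorting 500,000 bacteria leaves us exposed to reagent contamination, but both sets share that exposure and the blanks. Cell sampling shouldn't separate us either, since a taxon at one in ten thousand still contributes about fifty cells.

Does rarefying remove the depth difference? It would if we were drawing from counts that had retained every sequence. But default DADA2 infers variants separately in each sample, doesn't call singletons, and needs more support for variants close to an abundant neighbour. Our one-in-ten-thousand ASV gets about seven reads out of 70,000, will often be called, and then survives rarefaction roughly four times in ten. At 12,000 it gets about one read and is usually discarded or absorbed into a neighbour. Rarefying afterwards cannot restore it, so the second set should have extra zeros specifically in its IgM+ fractions.

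We then need to ask whether those zeros move the index enough to matter. Using relative abundances, one read in 5,000 has a base-ten log of −3.7, while a zero becomes −7. An ASV with one read in each fraction scores zero, but losing its positive read sends it to about −0.31. That is as large as a genuine tenfold depletion from 7% to 0.7%. Both sets will suffer random dropouts, but only the second has this added imbalance, and averaging over 60 samples will make it more convincing without making it smaller.

So we should expect the second set to give systematically lower indices for rare ASVs, making them look less coated, while abundant ASVs agree well. We're fairly sure of the direction, though the size depends on how many variants sit near the detection limit. To avoid mistaking that for a difference between sorters, we'll subsample every fraction's filtered reads to a common depth before DADA2, and we expect most of the offset to disappear.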